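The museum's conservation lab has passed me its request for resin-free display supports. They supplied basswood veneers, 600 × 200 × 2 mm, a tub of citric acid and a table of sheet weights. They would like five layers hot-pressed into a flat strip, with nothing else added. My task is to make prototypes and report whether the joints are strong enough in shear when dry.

The decision that matters most is which surfaces get the acid. In ordinary joinery I would spread glue on both halves. Here the wood's own polymers do the sticking after esterification, and in poplar two matching coats lead to severe ply separation. My starting rule is therefore coated against uncoated at all four interfaces. Whether basswood behaves alike is something I must test.

First I need five smooth, low-density leaves for even uptake and close contact. One goes aside as the untreated lid. I mix equal masses of acid and water, then work out the portion: 0.12 m² × 134 g/m² is about 16.1 g per joint, equivalent to 67 g/m² of acid. Each remaining leaf gets that portion sprayed on its top alone, with the reverse masked and the top labelled.

Next comes the oven, set to 60 °C for six hours. Afterwards I build the pile with all four labels facing the ceiling and all grain running lengthwise, and add the lid. Pressing takes twenty minutes at 180 °C: five at 1.5 MPa, ten at 3.0 MPa, two and a half at 1.5 MPa, and two and a half at 0.5 MPa. I should allow for a thinner finished strip, since poplar becomes roughly a quarter denser under this cycle.

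Then I trim the edges, examine them for gaps and shear dry specimens, looking for 1 N/mm² or better. Brown lines are expected. A split sends me first to my labels and masking, because extra acid could be the wrong remedy.

The recipe has not been optimised, and the warning about paired coats rests on qualitative evidence with no established cause. I can check it by repeating three layouts under identical conditions: a whole portion on one side, half on both, and a whole portion on both. My report will cover only dry, parallel-grain strips.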